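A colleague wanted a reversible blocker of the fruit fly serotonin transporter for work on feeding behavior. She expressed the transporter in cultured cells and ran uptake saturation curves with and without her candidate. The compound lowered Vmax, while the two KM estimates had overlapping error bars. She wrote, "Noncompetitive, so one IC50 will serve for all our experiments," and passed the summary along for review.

The summary goes further than the data allow. Inhibited uptake gives a small signal, and its KM interval can be wide enough to conceal a real decrease. That decrease would matter. If returning outward is the carrier's slowest step, serotonin makes it accumulate facing inward, and a blocker favoring that state can become roughly three times as potent.

She should run full inhibition curves side by side at about 0.05, 1 and 5 times KM, keeping uptake linear and using the same preincubation as before. She should then divide the IC50 at the lowest serotonin concentration by that at the highest and attach a confidence interval. A ratio tightly around 1 would support her claim. Competitive inhibition gives about 0.2, uncompetitive inhibition gives about 20, and a ratio of a few suggests mixed binding.

The expected shift rests on very few compounds, and the fly protein may have a different slow step, so her own curves must decide. Meanwhile, the summary should read, "Apparently noncompetitive; IC50 may fall severalfold at high serotonin."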